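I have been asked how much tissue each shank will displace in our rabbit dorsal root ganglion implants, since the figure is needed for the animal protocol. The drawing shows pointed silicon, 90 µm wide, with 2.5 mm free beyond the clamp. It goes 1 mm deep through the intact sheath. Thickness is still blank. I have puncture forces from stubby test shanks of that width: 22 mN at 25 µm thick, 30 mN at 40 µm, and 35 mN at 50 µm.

The volume depends on thickness, and thickness depends on what will go in without buckling. My biggest decision is therefore how to treat the tip. I would ordinarily call it pinned, with effective length factor K = 0.7. But a point can skid across this tough, rounded capsule, and if it catches, the ganglion may roll. I need the fixed-free case, K = 2. That demands about eight times the bending stiffness, so even a fivefold margin on the pinned calculation would fall short.

First I need a trustworthy force. The stubby shanks are suitable, since flexible ones would have recorded only the easy entries. I will start from 22 mN.

Next I require π²EI/(KL)² > F, with I = wt³/12, giving t = [12F(KL)²/(π²Ew)]^(1/3). With E = 169 GPa, L = 2.5 mm and w = 90 µm, I get 35 µm. Pinning would have given about 18 µm and halved my volume estimate.

A thicker shank takes more force, so I interpolate and repeat. The answer settles near 39 µm and 29 mN.

Only now do I add margin. Provisionally allowing 1.5 times the force for scatter, and iterating again, I round up to 47 µm. Another micrometre for fabrication makes 48 µm. Ignoring the taper, the displaced volume is 90 µm × 48 µm × 1 mm, or about 4.3 nL.

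If that is too damaging, I can propose a shorter shank, a stiffer material or a T-section, all still calculated with K = 2.

I will mark the figure as provisional, because support for this rule is limited to excised ganglia and performance right at the limit is untested. We should record force and video during repeated insertions into fresh ganglia at our surgical angle, since a secured flat phantom could hide slipping. Puncture will show as a sharp force drop, and buckling as bowing without one. Comparing any failure loads with predictions for K = 0.7, 1 and 2 will tell me how well the tip was held.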